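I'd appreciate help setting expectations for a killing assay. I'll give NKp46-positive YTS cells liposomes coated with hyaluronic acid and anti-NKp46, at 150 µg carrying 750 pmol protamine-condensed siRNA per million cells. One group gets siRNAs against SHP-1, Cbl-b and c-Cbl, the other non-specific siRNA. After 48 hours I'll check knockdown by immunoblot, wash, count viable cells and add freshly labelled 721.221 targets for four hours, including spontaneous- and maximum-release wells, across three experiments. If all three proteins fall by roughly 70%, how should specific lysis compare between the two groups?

A release assay measures label escaping from targets whose membranes have failed. Specific lysis is experimental minus spontaneous release, divided by maximum minus spontaneous release. It therefore depends on effector number, killing per effector and target fragility. Counting viable YTS cells controls the first, and the knockdown should raise the second, because SHP-1 dephosphorylates activating signalling proteins while Cbl-b and c-Cbl restrain them through ubiquitination.

Could siRNA reaching the targets give the same signal? Hyaluronic acid can bind CD44, so uptake need not depend strictly on NKp46. However, the targets are absent during treatment and arrive only after washing. Residual liposomes would have to deliver enough siRNA to deplete existing proteins and alter susceptibility within four hours, which is very unlikely. Any effects of the lipid, protamine or NKp46 engagement are shared by both groups. If silencing did nothing to NK function, the two lysis values should therefore coincide.

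A real effect could be partly hidden by how susceptible these targets already are. Because 721.221 cells lack classical HLA class I, there is little inhibitory receptor engagement for SHP-1 knockdown to relieve, and YTS cells kill them well. This limits the likely gain, but the Cbl proteins also dampen activating signals without HLA engagement. The difference should disappear mainly where control lysis approaches its plateau, which an effector-to-target titration of roughly 1:1 to 10:1 would reveal.

Specific lysis should be higher with the triple knockdown than with non-specific siRNA, probably by a moderate margin that is clearest at subsaturating ratios. The 70% protein reduction does not translate into a predictable fold change. Spontaneous and maximum release should be unchanged, and the increase can reasonably be attributed to combined silencing in the YTS cells, although it will not show which protein contributes most.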